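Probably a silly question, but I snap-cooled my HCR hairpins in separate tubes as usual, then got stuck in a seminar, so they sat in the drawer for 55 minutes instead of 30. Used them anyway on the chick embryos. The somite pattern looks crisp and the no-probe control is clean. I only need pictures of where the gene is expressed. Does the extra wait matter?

No, the extra wait doesn't matter. The 30 minutes is there to let the hairpins cool and fold, and once folded they are stable at room temperature for much longer than 55 minutes. You kept h1 and h2 in separate tubes, so they couldn't react with each other, and the drawer protected the dyes from light.

Your embryos confirm it. Poorly folded hairpins would tend to give weak signal or amplify without a probe, and you have crisp somites and a clean control. Go ahead and take your pictures, including one of the no-probe control at the same settings. Until then, keep the embryos in the dark at 4 °C in 5x SSCT.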